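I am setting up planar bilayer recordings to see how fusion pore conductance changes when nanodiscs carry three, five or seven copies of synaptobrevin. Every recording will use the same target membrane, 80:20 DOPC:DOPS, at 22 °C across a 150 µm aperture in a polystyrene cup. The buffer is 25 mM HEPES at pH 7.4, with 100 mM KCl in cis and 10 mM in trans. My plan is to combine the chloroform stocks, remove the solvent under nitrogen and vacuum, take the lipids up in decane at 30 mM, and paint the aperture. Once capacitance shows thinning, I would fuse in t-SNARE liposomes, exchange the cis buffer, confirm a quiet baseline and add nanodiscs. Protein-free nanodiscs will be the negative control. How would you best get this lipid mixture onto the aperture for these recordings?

At 30 mM you have about 24 mg of lipid per millilitre, a normal strength for painting. Both lipids have oleoyl chains and are well above their melting transitions at 22 °C, so neither should separate into gel patches. Charged DOPS is less comfortable in an alkane than DOPC is, but at one part in five it should disperse with the DOPC, and your buffer has no added calcium to cluster it. Chloroform would attack the polystyrene and could roughen the rim, but your nitrogen and vacuum steps remove it.

The decane deserves more thought, because some stays in a painted bilayer, making it thicker and mechanically different from a solvent-free one. That could influence the absolute conductance or lifetime of a fusion pore. Your question, though, is how three, five and seven copies compare, and all will meet the same kind of membrane. Folding a bilayer from monolayers would reduce the solvent, but you would generally get a more delicate membrane that accepts liposomes less readily. Yours has to take up t-SNAREs and then survive a buffer exchange, so that looks a poor trade.

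Could a badly formed membrane pass for a fusion pore? A thick plug will show up as low capacitance, since a fully thinned decane film across this aperture should approach 70 pF above the stray value, less whatever area the annulus occupies. A leaky film should fail your quiet baseline, and the protein-free nanodiscs will show whether discs alone disturb it. Those checks already sit at the right points in the sequence.

I would therefore paint the mixture from decane, as you planned. Prime the clean, dry rim with a little of the same solution and let it dry before adding buffer, which helps the annulus anchor. Then draw a small amount across the submerged hole and wait for thinning. I am confident this will give you usable bilayers, although you should expect to repaint some, and nothing in your conditions calls for a different method.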